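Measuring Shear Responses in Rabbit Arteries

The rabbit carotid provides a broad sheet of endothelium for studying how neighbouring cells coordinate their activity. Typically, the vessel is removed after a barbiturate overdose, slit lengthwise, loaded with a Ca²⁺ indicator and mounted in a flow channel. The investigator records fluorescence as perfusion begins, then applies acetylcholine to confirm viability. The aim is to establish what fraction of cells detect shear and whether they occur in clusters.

Before interpreting that fraction, establish that the killing method preserves it. In rat carotids, the pentobarbital product Pentoject can nearly eliminate flow responses despite washing, whereas Euthatal spares them. Affected cells still respond to acetylcholine, probably because applying it bypasses their own flow-triggered acetylcholine release. A silenced vessel therefore passes the viability test.

The evidence is narrow, and the effect is not established in rabbits. CO₂ is the default for rats, but a suitable barbiturate-free reference method for rabbits must be agreed with the veterinarian.

Compare the intended product with that reference in a few animals, recording brand, manufacturer, batch and excipients. Use fresh saline containing 5 mM glucose and 2 mM pyruvate, and apply identical agonist-free shear, taking the rat range of 2–2.5 dyn/cm² as a starting point. Score the percentage of cells responding to flow and, separately, to 100 nM acetylcholine. Accept the product only if the reference gives clear flow responses and the product preserves them. Any change of product requires another comparison.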